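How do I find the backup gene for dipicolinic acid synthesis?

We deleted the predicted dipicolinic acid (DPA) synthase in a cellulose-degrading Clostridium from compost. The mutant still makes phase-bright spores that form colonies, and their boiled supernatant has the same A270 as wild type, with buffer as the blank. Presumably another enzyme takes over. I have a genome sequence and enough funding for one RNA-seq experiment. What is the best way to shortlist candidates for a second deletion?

**Best answer**

Establish that there is DPA to explain before spending that money. Your deletion may have abolished it. Spores lacking DPA can stay phase bright, form colonies and release other compounds that absorb at 270 nm even without heating. Blanking on buffer credits all that absorbance to DPA. The evidence for this comes from Clostridium difficile mutants and may not extend to your isolate, but you can find out quickly.

1. Grow around three separate spore preparations of each strain. Count the spores, as equal OD600 need not mean equal numbers.
2. Set up two aliquots from every preparation, each with about 2 × 10^7 spores in 1 ml. Boil one for an hour and incubate the other at 37°C alongside it. Never share an unboiled control between preparations, because their backgrounds vary.
3. Centrifuge, read the supernatants, and keep both raw A270 values as well as the boiled-minus-unboiled difference. Be suspicious if the mutant starts high and gains little.
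4. Test both supernatants with terbium, since leaked DPA could produce that pattern too. Pipette 10 µl into 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Allow 15 minutes, excite at 270 nm and record emission at 545 nm.
5. Calibrate with DPA in the identical buffer, leaving out phosphate, which can weaken the signal. For readings in the linear range, use DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.
6. Add known DPA to some extract. If you recover it, rely on fluorescence over absorbance.

Should DPA prove missing, look for lower density and greater wet-heat sensitivity, then sporulate again with 100 µg/ml DPA in the medium. Restoration would support a synthesis defect, leaving no reason to hunt for a backup enzyme. If terbium shows substantial DPA in the unsupplemented mutant, your search is justified.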